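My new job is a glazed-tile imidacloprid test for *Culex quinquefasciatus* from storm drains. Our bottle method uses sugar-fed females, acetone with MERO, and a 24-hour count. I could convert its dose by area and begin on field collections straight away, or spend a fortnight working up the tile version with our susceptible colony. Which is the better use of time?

The quick route assumes that a formulation with a booster in it behaves alike wherever it's spread. But where activity depends on a second ingredient, the same loading can give quite another kill in another apparatus.

In *Anopheles stephensi*, area conversion holds roughly for plain-acetone insecticides, while those needing MERO can be 10 to 200 times weaker on tiles. With no known mechanism, I can only suspect this in *Culex*, but I'd risk labelling susceptible drain populations resistant.

I'll take the fortnight. MERO comes first, because the related clothianidin is much more sensitive to its level on tiles than in bottles. I'll try 2000 ppm, confirm that the colony tolerates it alone, and hold it constant through fivefold imidacloprid steps from 500 to about 0.006 mg/m². Parallel bottles should reveal any gap, and twice the refined tile LC99.9 will be my provisional screening dose.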